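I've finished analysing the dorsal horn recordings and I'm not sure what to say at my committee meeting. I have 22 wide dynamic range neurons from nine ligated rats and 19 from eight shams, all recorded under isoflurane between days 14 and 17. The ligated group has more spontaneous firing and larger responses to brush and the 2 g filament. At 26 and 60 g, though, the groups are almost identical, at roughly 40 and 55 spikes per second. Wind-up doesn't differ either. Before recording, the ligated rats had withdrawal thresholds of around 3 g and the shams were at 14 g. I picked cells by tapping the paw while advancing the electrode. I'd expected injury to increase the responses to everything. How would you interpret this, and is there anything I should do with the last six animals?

You have a coherent result: ligation increases spontaneous activity and responses to gentle stimuli, which fits the allodynia. Noxious responses and wind-up needn't increase after ligation, so nothing here suggests a failed experiment. I'd tell the committee that the enhancement is concentrated at low forces, with no detectable difference from shams at high ones.

A simple firing ceiling is unlikely at 26 g, since the cells fire faster at 60 g. One caveat is sampling. Tapping favours cells with good tactile input, and injury may change which cells qualify as wide dynamic range. Ligation also removes some afferent input, and isoflurane can dampen noxious responses and wind-up.

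Another is your shams. Two weeks after transverse process removal, they can be hyperalgesic despite normal thresholds, so both groups' high-force responses might be raised. This varies between labs and may not extend to firing, so it needs checking against naive rats.

Before the meeting, test the group by force interaction with cells nested within rats, subtract spontaneous firing, and show animal means with confidence intervals. Check that depth, receptive field location and isoflurane concentration were comparable.

If your shams had bone removed and the last six are unoperated, I'd record them as age-matched naives. Lower firing at 26 and 60 g would suggest sensitised shams, though six can't exclude it. Otherwise finish three per group, blinded if possible, first grading their behavioural responses to strong filaments alongside any available naives. Keep the same protocol, since changing the search method would give you a subset too small to interpret. If you don't already test them, add 4, 8 and 15 g after the standard sequence, to fill in the curves across the behavioural threshold range.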